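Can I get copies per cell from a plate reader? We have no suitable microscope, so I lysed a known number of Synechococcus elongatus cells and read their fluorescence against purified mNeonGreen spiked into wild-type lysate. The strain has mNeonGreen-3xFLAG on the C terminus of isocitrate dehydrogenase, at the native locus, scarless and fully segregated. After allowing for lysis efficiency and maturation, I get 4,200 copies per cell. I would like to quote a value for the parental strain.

Most people would check that the standard curve is linear and then quote 4,200. But even a perfect curve only tells you what the tagged strain contains. With this tag in S. elongatus, expect the protein itself to drop to around half its normal level. That shortfall is in the cells, so a plate reader inherits it just as a microscope would.

Use parental copies = measured copies / r, where r is tagged abundance over wild-type abundance. Taking r as 0.5 gives you about 8,400.

That is a working value with a narrow basis, and your enzyme may show no loss. To check it, give a proteomics facility whole-cell lysates from about four matched cultures per strain. Ask for the ratio of the enzyme's shared native peptides, normalized to the bulk proteome. An anti-FLAG blot cannot supply r, since the parent has no tag. Do blot for free mNeonGreen, though, because your reader counts that too.

Skip the default if the fusion mislocalizes or changes cell shape, and measure r afresh if you change species, tag or terminus.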